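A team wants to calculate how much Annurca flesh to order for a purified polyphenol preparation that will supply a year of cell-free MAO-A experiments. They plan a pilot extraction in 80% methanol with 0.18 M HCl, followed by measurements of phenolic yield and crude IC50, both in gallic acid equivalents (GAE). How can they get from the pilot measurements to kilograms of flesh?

The order depends on the potency of what survives purification.

1. Let Y be moles of GAE extracted per kilogram, and C the crude IC50 in moles of GAE per litre. One kilogram supplies Y/C litres of half-inhibited reaction.

2. Applying that figure to purified polyphenols assumes that they carry all the activity. However, this extract retains thaumatin-like protein, whose fraction inhibits MAO-A at low micromolar concentrations. The protein is probably responsible, though associated polyphenols might be. Either way, purification removes that fraction.

3. Protein and phenolics keep a constant ratio throughout a dilution series. The crude curve therefore cannot distinguish their effects, and they must be physically separated.

4. Check the pilot on a Coomassie gel against a known protein amount, expecting a band near 33 kDa. Pass 1 mL through 120 mL of Superdex 75 at 1 mL/min in 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Set aside the protein near 0.6 column volumes. Collect polyphenols near 0.9 and 1.3, releasing the final pool with 1 mL of 1 M NaOH and neutralising it at once.

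5. Verify that these pools lack the band and recombine them. Their recovery is r = GAE recovered/GAE loaded.

6. Measure their IC50, P, beside crude extract from the same batch, using matched blanks. Separate runs would confound purification with assay variation. Do not presume that P exceeds C, since the pools can appear more potent.

7. One kilogram now yields rY moles of GAE, enough for rY/P litres at half inhibition. Assuming that yield, recovery and potency hold on scaling up, V litres require M = VP/(rY) kilograms.

The crude estimate, VC/Y, must thus be multiplied by P/(rC), which crude measurements alone cannot supply. Separate the pilot batch and place the order using M.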